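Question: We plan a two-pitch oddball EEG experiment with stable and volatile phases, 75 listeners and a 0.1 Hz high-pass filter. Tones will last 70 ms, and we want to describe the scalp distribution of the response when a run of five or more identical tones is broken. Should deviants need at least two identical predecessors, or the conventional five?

Best answer: A strict entry criterion costs observations, and that does needless harm when the excluded ones are valid examples of a small effect. This happens when people compare mismatch between phases in lightly filtered EEG: demanding five predecessors can leave only 50–60 trials per cell and hide an interaction that a two-tone minimum would reveal.

Your design looks similar, but long runs are the very thing you are studying. A change after two, three or four tones isn't an example of your event, and including it would give you a more precise map of something else. Use the conventional five, and require the same minimum history for your standards.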